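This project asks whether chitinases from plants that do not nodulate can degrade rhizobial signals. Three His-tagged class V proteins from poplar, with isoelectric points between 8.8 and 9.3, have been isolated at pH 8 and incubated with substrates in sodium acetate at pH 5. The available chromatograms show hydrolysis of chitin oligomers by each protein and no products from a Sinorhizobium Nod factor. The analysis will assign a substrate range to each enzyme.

The existing Nod factor results will be treated as unresolved. Routine purification followed by an acidic assay can hide this activity while sparing oligomer hydrolysis, so the chitin controls cannot justify a negative classification.

Assignments will rest on new preparations extracted cold and eluted at pH 7.5. Each eluate will immediately receive an equal volume of glycerol and sufficient 500 mM sodium acetate, pH 4.0, to reach pH 7.0. Fresh, undialysed protein will be diluted strongly to 0.25 µg/mL, which also lowers the imidazole. Reactions will contain 60 µM Nod factor, 25 mM potassium phosphate at pH 7.0, 0.5% DMSO and 10 µg/mL BSA, and will run for 12 hours at 37 °C.

A positive call will require acylated products that are confirmed by mass spectrometry and absent from empty-vector reactions. Because the generality of these conditions is unknown, negatives will be re-examined at pH 5, 6 and 7, at higher enzyme concentrations with matched imidazole, and with different Nod factors. Persistent negatives will be reported as undetected under the conditions tested.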